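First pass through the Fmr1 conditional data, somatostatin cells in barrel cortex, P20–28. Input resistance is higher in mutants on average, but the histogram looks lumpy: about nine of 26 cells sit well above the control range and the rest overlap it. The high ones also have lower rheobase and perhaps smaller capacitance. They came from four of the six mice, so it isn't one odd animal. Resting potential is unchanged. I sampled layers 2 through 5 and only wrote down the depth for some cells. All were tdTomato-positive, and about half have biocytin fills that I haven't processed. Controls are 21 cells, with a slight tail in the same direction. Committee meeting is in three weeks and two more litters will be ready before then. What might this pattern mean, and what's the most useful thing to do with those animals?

My best bet is that you're sampling a mixture of somatostatin subtypes, in different proportions in the two groups. Martinotti cells, common in layers 2/3 and 5, typically have much higher input resistance than the non-Martinotti cells of layer 4, and Sst-Cre also labels some fast-spiking cells. The control tail fits that, as does smaller capacitance. Lower rheobase follows from higher resistance, so it isn't independent evidence.

The next possibility is a real effect confined to one subtype, or delayed maturation, which is plausible with Fmr1 loss at this age. Incomplete deletion could also split the mutants, since tdTomato doesn't guarantee loss of FMRP. The fraction that escapes depends on the driver and allele together, so it needs measuring in your cross.

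Process the fills now and score layer and axon pattern blind to genotype, looking for axons ascending to layer 1. Add FMRP staining and count how many unpatched red cells retain it, because recording can wash out protein. Meanwhile, plot resistance against age, depth, capacitance, access resistance and recording date, and classify cells by spike width and adaptation. Compare membrane time constants too: higher resistance with an unchanged time constant suggests smaller cells, whereas a longer one suggests less resting conductance.

Use both litters for one narrow comparison. Pick the layer where the high cells turn up, or layer 2/3 if that remains unclear, and record mutants and Cre-positive control littermates blind, within a window of two or three days such as P24 to P26. Aim for five or six cells per mouse, fill every one, and photograph the pipette position at low power. Keep solutions and protocols unchanged.

If the difference disappears within matched cells, sampling was the likely cause. If it persists, you have a candidate subtype effect. If matched mutants still split and many red cells retain FMRP, pooling may be diluting a real effect. In that case, keep recordings brief, confirm that patched control cells still stain, and compare FMRP-positive and FMRP-negative cells within mutant slices. Don't define the knockouts by their high resistance, since that is the outcome you're testing.

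Two litters won't be definitive, so show the committee every cell colored by mouse, analyze with mouse as a random effect, and present the nine high cells as an observation you're testing.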